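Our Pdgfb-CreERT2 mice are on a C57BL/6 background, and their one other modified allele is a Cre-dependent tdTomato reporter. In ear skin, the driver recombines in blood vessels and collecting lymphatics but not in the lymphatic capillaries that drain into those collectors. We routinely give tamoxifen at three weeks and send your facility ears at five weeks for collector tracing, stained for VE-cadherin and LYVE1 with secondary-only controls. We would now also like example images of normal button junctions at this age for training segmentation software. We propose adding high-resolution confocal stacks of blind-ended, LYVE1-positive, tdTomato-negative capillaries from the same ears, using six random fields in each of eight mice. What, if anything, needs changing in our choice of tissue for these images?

I need these vessels to be true lymphatic capillaries, to have buttons by five weeks, and to be normal enough to serve as examples. Identity is well covered. A blind-ended, LYVE1-positive tube outlined by VE-cadherin is unlikely to be confused with a collector or a LYVE1-positive macrophage, and the secondary-only controls address background. Buttons should be plentiful by this age, and any remaining intermediate junctions belong in a picture of five-week-old skin.

Normality is the part I should press on, because tdTomato-negative does not automatically mean unaffected. These capillaries drain into recombined collectors and take up fluid from recombined blood vessels. If Cre were deleting a gene needed for valves or vessel integrity, altered drainage could change their junctions without any recombination in the capillaries themselves. But the only other modified allele is the reporter. Recombination switches on a fluorescent label and removes no endogenous gene, so that route has no engineered defect to start from.

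That leaves tamoxifen and CreERT2 activity itself. Direct Cre toxicity needs active Cre in the cell, and these capillaries lie outside the driver's recombination pattern. A subtle drug or neighbouring-vessel effect can't be strictly excluded, and might matter for a reference estimate of the proportion of buttons to zippers. Here, though, the tissue is collected two weeks after dosing, and the software is learning to outline visible junctions. A modest change in how often buttons occur would not make those outlines wrong, so untreated mice would add little.

Could tdTomato contaminate the images? It is absent from the selected cells, and the same label combination is already used for tracing. Confocal stacks can resolve junction segments a few micrometres long and separate them from blood vessels crossing at other depths. Forty-eight random fields across eight mice should also supply many junctions, with variation between animals and without selection for the prettiest ones.

I see nothing that needs changing in the choice of tissue. I would take the capillary stacks from the same ears as proposed.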